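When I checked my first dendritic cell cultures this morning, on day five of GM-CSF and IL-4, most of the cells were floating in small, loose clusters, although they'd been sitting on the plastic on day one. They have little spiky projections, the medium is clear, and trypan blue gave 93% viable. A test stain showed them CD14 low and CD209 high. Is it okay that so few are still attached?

Yes, that's just how they should look. Monocytes let go of the plastic as they become dendritic cells, and loose clusters of spiky, CD14 low, CD209 high cells at 93% viability are a healthy immature culture.

You can use or mature them today or tomorrow. The floating cells are the ones you want, so spin down any medium you remove and keep the pellet. Collect the loosely attached ones with a gentle rinse, since rough pipetting can activate them, and leave the firmly stuck cells, which tend to be more macrophage-like.

If you're maturing them next, 100 ng/mL LPS overnight is a usual starting point. Keep an unstimulated well as your baseline for CD83, CD86 and HLA-DR.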